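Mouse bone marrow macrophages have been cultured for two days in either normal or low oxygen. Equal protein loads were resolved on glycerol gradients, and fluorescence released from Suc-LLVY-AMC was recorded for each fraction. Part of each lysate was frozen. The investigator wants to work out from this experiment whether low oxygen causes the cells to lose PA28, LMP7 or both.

Start with the source of the fluorescence. Peak activity is A = Σ nᵢkᵢ, where nᵢ counts particles with a given core and cap combination, and kᵢ is their cleavage rate.

Removing PA28 turns hybrid particles into particles that still carry a 19S cap. If 19S-capped forms dominate the sum, A barely changes. This mechanism is untested, but it would explain why the peak can survive PA28 loss.

Removing LMP7 substitutes β5 while roughly preserving core numbers and caps. The change in A therefore depends on the new rates. Laboratories disagree, for unknown reasons, on whether cleavage becomes slower, stays similar or becomes faster.

It follows that A cannot establish the amount of either protein. Measure them directly by blotting every lysate, from both oxygen conditions, for PA28β and LMP7, and score depletion from the bands.

It also follows that the response of A must be determined locally, especially as the PA28 evidence is slender. Calculate R = A(sample)/A(control) for replicate wild-type, PA28-null and LMP7-null preparations. Set activity thresholds only where their separation exceeds replicate scatter.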